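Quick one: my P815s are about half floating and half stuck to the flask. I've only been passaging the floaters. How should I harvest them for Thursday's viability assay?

Harvest both the floaters and the attached cells, and pool them. P815s normally grow as a mixture, so nothing is wrong with your culture.

For a T75:

1. Collect the medium and floaters in a conical tube.
2. Rinse the flask with 5 mL of calcium- and magnesium-free PBS, pipetting over the growth surface, and add this to the tube. That and a firm tap often remove most of the attached cells.
3. If many remain, add 2 to 3 mL of PBS with 2 mM EDTA for 3 to 5 minutes at 37 °C, then tap and collect. Scraping is fine for passaging, but can raise the dead cell background in an assay.
4. Spin at 200 to 300 × g for 5 minutes and resuspend gently in warm assay medium.
5. Count with trypan blue, looking for at least 90% viability, ideally 95%.
6. For a 96-well plate, start with about 50,000 cells per well for a same-day dye assay, or 5,000 to 10,000 for a 48-hour metabolic assay. Let them recover for 30 to 60 minutes before treating.

Split to about 200,000 to 300,000 cells/mL on Wednesday so they are still below a million per mL on Thursday. During the assay, spin the plate before removing any medium, or you'll lose the floaters.

Passaging only floaters can gradually select for less adherent cells, so pool both at future splits too. The exception is if Thursday's results must match earlier assays on floaters alone. In that case, finish the series the same way and switch afterwards.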